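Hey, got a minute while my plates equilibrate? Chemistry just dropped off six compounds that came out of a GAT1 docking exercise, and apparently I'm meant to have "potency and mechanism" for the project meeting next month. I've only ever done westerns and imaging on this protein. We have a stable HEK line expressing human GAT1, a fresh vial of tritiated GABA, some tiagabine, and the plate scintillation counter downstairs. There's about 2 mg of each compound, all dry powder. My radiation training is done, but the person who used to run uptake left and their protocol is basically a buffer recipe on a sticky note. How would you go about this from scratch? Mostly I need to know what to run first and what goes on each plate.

Start with a time course on cells alone, so you can test compounds while uptake is linear.

Seed about 40,000 cells per well in poly-D-lysine coated, counter-compatible 96-well plates the day before. Use pH 7.4 HEPES-buffered saline containing 140 mM NaCl, potassium, calcium, magnesium and glucose. Wash, preincubate 15 minutes at room temperature, then add about 30 nM tritiated GABA plus 1 µM unlabeled. Stop with three quick ice-cold washes, add scintillant, shake and count.

- First, test 2 to 20 minutes with and without 30 µM tiagabine, which defines background. Choose a linear time consuming under 10% of the label.
- Next, vary GABA from 0.5 to 200 µM to get Km, probably around 10 µM.
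- Make 10 mM DMSO stocks and screen at 10 and 100 µM, since docking hits are often weak or inactive. Give actives ten-point curves on three days.
- For mechanism, repeat the GABA curve at three inhibitor concentrations. Higher Km alone suggests competition, while lower Vmax suggests noncompetitive inhibition or slow dissociation, so check washout and preincubation dependence. Before calling a compound noncompetitive, check that its IC50 is the same with GABA well below and well above Km. GABA may increase potency by driving the transporter into a conformation the compound prefers, and noisy Km estimates can hide this.

Every plate needs vehicle and background wells with matched DMSO (up to 1%, if tolerated), plus a tiagabine curve on potency plates. Count an aliquot of the dosing solution to convert counts to picomoles, and check viability, because lost cells look like inhibition.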